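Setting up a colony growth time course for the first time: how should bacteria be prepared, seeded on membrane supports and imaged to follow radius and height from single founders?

Seed a few well separated cells on each membrane, then follow radius from above and height with a noncontact optical method. Assuming E. coli, grow a fresh colony in the same medium as your plates to OD600 0.2 to 0.4, which keeps lag times similar. Dilute serially to about 200 cells per mL, taking OD 0.1 as roughly 50 million per mL, and include threefold higher and lower concentrations the first time.

For K-12, use a ΔfliC strain unless flagella matter to your question. Motile cells can move on the membrane even over 1.5% agar, giving lopsided, variable colonies with no single radius. This may depend on strain and membrane, so first compare outlines with wild type at 24 hours.

Pour level plates of equal depth and dry them for about 20 minutes. Lay sterile 47 mm, 0.2 µm polycarbonate membranes shiny side up without bubbles, then spread 25 µL on each. Incubate at 37 °C in a humid box and follow round colonies at least 1 cm apart, since neighbours compete for nutrients.

Photograph on a stereoscope with fixed lighting and a calibrated scale every two hours once colonies appear, then two or three times daily after the first day. Calculate radius from area. For height, use optical profilometry or optical coherence tomography, with bare membrane as zero. Confocal stacks with a dry objective suit small fluorescent colonies, while side-view photographs are a cheap option for larger ones.

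Aim for ten colonies across several plates on each of three days. Mark the dishes for orientation, and start two sets 12 hours apart to cover the overnight gap.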